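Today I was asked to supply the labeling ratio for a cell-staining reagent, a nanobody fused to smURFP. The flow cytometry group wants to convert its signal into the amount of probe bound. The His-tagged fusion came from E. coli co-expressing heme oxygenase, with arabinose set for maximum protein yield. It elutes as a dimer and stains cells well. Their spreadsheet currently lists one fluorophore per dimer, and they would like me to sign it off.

The phrase that bothers me is maximum yield. Heavy induction probably makes chains faster than biliverdin arrives, and good staining could hide a mostly dark population. If only a fifth of chains were loaded, their entry would be about 2.5 times too high. It could also be too low, since both sites can fill.

I need denaturing LC-MS of the intact fusion. I'll combine scans covering the empty chain and the form about 583 Da heavier, then deconvolute. Assuming comparable ionization, f is the heavier intensity divided by their sum, and the spreadsheet gets 2f.

If loading is poor, my main move is a parallel culture with one tenth the arabinose. I only have limited guidance from unfused smURFP, so I'll compare occupancy and yield myself.

To top up that weakly induced batch, I'll shake 40 µM protein with 400 µM biliverdin in PBS containing 10% fetal bovine serum for 24 hours at 37 °C. After nickel repurification, I'll check that the empty peak has dropped and pigment absorbance per unit protein has climbed.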